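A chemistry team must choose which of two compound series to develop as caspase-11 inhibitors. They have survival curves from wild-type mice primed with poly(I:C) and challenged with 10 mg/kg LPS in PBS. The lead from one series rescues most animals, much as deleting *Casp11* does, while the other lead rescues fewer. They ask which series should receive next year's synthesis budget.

The choice depends on what produces a survivor. Poly(I:C) induces caspase-11 without TLR4, but the LPS that follows engages both. At moderate doses, death can require both, so blocking either rescues the mouse. These curves could therefore favor a TLR4 antagonist.

For rescue to exclude that explanation, complete loss of TLR4 must fail to save the animal. It follows that the right challenge is the lowest one at which primed *Tlr4*−/− mice reliably reach humane endpoints, with observation beyond 48 hours because they decline slowly. Pilot around 25 mg/kg in PBS, a tentative figure that may shift with colony and lot.

Caspase-11 must also still matter, so *Casp11*−/− mice must retain an advantage over wild-type mice. Expect only about a quarter to survive, and accept that, since lowering the dose restores the ambiguity. If no dose satisfies both conditions, survival cannot settle the choice.

Finally, TLR4 still hastens death, so compare each lead with vehicle in *Tlr4*−/− mice too. Favor the series that protects there and inhibits the purified enzyme.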